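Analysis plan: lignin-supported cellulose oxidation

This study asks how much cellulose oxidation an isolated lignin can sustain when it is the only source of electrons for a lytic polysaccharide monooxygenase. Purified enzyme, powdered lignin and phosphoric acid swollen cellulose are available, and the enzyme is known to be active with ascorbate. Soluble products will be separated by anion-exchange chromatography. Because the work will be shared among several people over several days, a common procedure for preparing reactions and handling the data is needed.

**Governing rule.** Fresh lignin, cellulose, buffer and enzyme will be combined in a single session. A shared suspension made the day before might seem more consistent, and might seem to release more of the soluble phenolics thought to relay electrons. Yet a warm day together can leave lignin and cellulose yielding less oxidized sugar, although nothing has been discarded. The cause is unknown and could lie in either material.

**Preparation.** Where there is a choice, we will select a lignin of low molecular weight that is rich in free phenolic groups. Portions will stay dry until use. They will not be soaked and washed, because the remaining solid seems unable to replace its mediators readily.

**Reactions.** Replicate tubes will contain 10 mg/mL lignin, 2% w/v cellulose and 25 mg enzyme per gram of cellulose, with liquid and solids kept together. Every operator will use the same short interval between wetting and enzyme addition. Anyone unable to finish assembly will defer all of it. Tubes will shake for 24 hours at pH 5 and 50 °C, unless the enzyme needs other conditions.

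**Outcome.** We will report total oxidized peak area, corrected against no-enzyme and no-donor blanks. A 1 mM ascorbate reaction will confirm enzyme activity and is expected to give a stronger signal with some distinct peaks.

**Deviations.** The timing rule rests on little evidence, none covering brief or cold holds, and reports from different groups disagree. We will therefore test any unavoidable hold alongside fresh replicates, matching incubation time from enzyme addition, and calculate:

R = blank-corrected held area / blank-corrected fresh area

The hold will be permitted only when R is close to one or higher.

**Follow-up.** To establish where the donor activity resides, we will assay whole lignin, its buffer extract and the washed residue separately. Conclusions will not be extended to reactions supplied with hydrogen peroxide or another reductant.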